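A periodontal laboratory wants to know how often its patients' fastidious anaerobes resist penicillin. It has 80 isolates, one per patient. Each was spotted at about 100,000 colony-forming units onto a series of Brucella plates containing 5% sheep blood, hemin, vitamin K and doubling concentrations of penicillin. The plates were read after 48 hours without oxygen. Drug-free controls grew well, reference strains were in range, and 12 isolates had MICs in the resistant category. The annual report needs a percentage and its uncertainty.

The usual estimate is the resistant count divided by the number tested, with a binomial interval. Its weakness is that the interval describes sampling alone and says nothing about isolates that the assay misclassifies. Whether that matters follows from how the count was produced.

Let R be the fraction resistant by the reference method. Suppose that an assay detects a share s of those isolates and raises no false alarms. The expected observed fraction is then p = sR. The missed isolates lie among the remaining 1 − p, and if they form a fraction q of that group,

R = p + (1 − p)q.

The second term matters when penicillin is tested with gradient strips in fastidious anaerobes or anaerobically grown Capnocytophaga. Strips tend to read low there, so q has to be measured by putting apparently susceptible isolates through agar dilution.

In this laboratory, however, every isolate was spotted onto plates containing doubling concentrations of drug. That procedure is reference agar dilution, and its controls passed. There is no gap between strip and reference to recover, so the second term drops out and the ordinary estimate stands.

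First, calculate the proportion, which is p = 12/80 = 0.15.

Second, choose the sampling model. Each patient supplied one isolate, so it is reasonable to treat the results as independent and the count as binomial, giving p a variance of R(1 − R)/n.

Third, find the values of R that lie within z standard errors of p. Solving (p − R)² = z²R(1 − R)/n gives the Wilson limits:

[p + z²/(2n) ± z√(p(1 − p)/n + z²/(4n²))] / (1 + z²/n).

With n = 80 and z = 1.96, these are approximately 0.09 and 0.24.

Fourth, state the breakpoint and report that 12 of 80 isolates were resistant by agar dilution (15%, 95% confidence interval 9% to 24%). No further testing or upward adjustment is needed.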